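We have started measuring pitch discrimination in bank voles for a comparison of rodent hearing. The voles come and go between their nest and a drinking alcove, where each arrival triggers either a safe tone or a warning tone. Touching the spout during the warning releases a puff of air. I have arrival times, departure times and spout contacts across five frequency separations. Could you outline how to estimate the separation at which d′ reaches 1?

Set aside the very short visits before scoring, using an identical time limit for both tones and either response. Find that limit by plotting safe-tone stays and marking the end of the sharp early peak with hardly any spout contacts. If no such peak exists, omit this step.

Those voles were probably just passing through. Crediting them with withholding swells the false-alarm rate, which pulls d′ down and pushes the estimated separation up. However, some will have fled because they recognised the warning, so state each vole's threshold from both the full and the trimmed records.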